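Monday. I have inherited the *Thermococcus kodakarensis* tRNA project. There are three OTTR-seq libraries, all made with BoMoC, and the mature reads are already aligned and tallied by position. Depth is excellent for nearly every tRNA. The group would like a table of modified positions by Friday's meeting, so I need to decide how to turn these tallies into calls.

Ordinarily I would accept everything over 5% mismatch, but unmodified G and C often exceed that in this protocol, and they dominate these tRNAs. Even testing against each base's own background won't rescue me, because at this depth the noisier unmodified sites become significant. The rate requirement itself has to change. For high confidence I'll require more than 10% at G/C and more than 5% at A/U, plus adjusted p < 0.05 against that base's 75th-percentile rate. Weaker significant sites go on a separate moderate-confidence sheet.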